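# Confirm that the Staphylococcus aureus you recover is the strain you gave

Purchased mice given a low nasal dose of S. aureus can yield a different strain with the same multilocus sequence type (MLST), and no detectable inoculum. Positive cultures, species tests and MLST then make failed colonization look like success. This can recur across experiments, though how often is uncertain. Type recovered colonies by spa gene sequencing, because MLST reads only seven conserved genes.

The likely reason is that the mice arrive carrying a resident strain that keeps yours out. Carriage is common in commercial mice, and established S. aureus can block incoming strains. Expect the same dose to establish in some batches and go undetected in others. That isn't a like-for-like comparison of carriers and noncarriers, because inoculum preparations can also differ between experiments. The other strain could instead come from your facility or a contaminated inoculum. Typing against verified stock exposes the mismatch whatever its source.

Anyone attributing carriage to an unmarked strain needs this check. Culture the mice on arrival, then compare the spa types of those isolates, the administered inoculum and the endpoint colonies.

1. Take nasal and fecal cultures from each shipment before inoculation. Save any isolates and an inoculum sample.
2. If you find carriers, try excluding or separately housing their cages first.
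3. Keep separately caged, sham-inoculated controls from the same shipment, because screening can miss carriage.
4. Sequence the spa repeat region of 14 random endpoint colonies per mouse. Typing n colonies misses a strain at frequency f with probability (1 − f)^n, so 14 detect a 20% minority about 95% of the time. Rarer inoculum cells can go unnoticed.
5. Attribute carriage to your strain when colonies match it and that type is absent from baseline cultures and controls. A returning baseline type points to prior carriage, while a new type may reflect missed carriage or contamination.
6. Estimate inoculum burden as total colony-forming units (CFU) multiplied by the fraction of colonies that match.

Spa typing is workable, but it misses a resident with the same spa type. Use whole-genome comparison or a unique marker when types are shared or baseline status is unknown.

This mix-up is known in female BALB/c mice given about 5 × 10^4 CFU of USA300 LAC JE2 without antibiotics, where both strains are ST8. Do not assume other mice, lineages or doses are safe. Plain colony counts remain appropriate when the medium verifiably grows only your marked strain.

By default, screen each shipment, spa type what you recover, and count a mouse as colonized by your strain only when its isolates match it.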